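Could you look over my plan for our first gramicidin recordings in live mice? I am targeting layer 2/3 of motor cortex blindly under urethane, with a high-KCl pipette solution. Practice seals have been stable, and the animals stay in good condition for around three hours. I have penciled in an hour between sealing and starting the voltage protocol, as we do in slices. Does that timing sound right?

Cut the hour to 10 minutes. With the mixture below, patches that will work typically reach about 50 MΩ by then, while those remaining above 100 MΩ reportedly never become useful. Your schedule would sacrifice 50 minutes to each of those.

1. Prepare the solution right before patching. Warm it to 37 °C, add gramicidin to 80 μg/mL from a 4 mg/mL DMSO stock, then vortex for 40 seconds and sonicate for 20.
2. From the moment of sealing, check series resistance each minute with a −10 mV step. Ten divided by the peak in nA gives MΩ.
3. Run your protocol as soon as the value flattens below 100 MΩ. If it is still higher at 10 minutes, try another cell with new glass.
4. Finish by breaking in. The GABA-A reversal should leap toward 0 mV if the patch was intact.

This timing is practical experience from a single group, so keep resistance curves for both successes and failures. Should most patches miss the mark, make another batch before considering a longer wait.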